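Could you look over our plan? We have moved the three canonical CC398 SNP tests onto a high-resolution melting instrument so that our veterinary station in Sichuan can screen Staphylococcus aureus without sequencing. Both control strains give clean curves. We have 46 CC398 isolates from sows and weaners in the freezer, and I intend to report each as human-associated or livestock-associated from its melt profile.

Sequence the isolates that melt as "human" before labelling them. China has a separate animal-adapted CC398 clade, including pig MRSA, that carries the human alleles on any instrument. The SNPs exclude only the classic livestock lineage.

Build a recombination-masked core-genome tree with international references and Chinese animal, farm worker and patient genomes, including methicillin-susceptible ones. Call isolates regional livestock when they fall in the supported Chinese animal clade and lack a complete immune evasion cluster (scn, chp, sak). Look for tet(L) as support, since tet(M) chiefly marks the classic lineage.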